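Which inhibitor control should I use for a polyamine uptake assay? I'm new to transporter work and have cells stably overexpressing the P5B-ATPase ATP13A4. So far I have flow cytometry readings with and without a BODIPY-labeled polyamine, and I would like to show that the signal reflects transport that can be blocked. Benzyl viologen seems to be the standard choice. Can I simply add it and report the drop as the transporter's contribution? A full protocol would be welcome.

I would use MGBG, short for methylglyoxal bis(guanylhydrazone), which resembles spermidine and competes for uptake. Benzyl viologen depends on the cell system. It can reduce one line's native uptake while leaving another line's ATP13A4-driven uptake intact. Your subtraction could give roughly zero even when overexpression has raised uptake tenfold or more. The drug may act on an earlier step that varies between cell types, but that has not been established.

Here is the procedure.

1. Plate parental cells, your wild-type overexpressers and cells expressing catalytically dead ATP13A4 (D486N). Each needs vehicle wells, blocker wells and wells without probe.

2. Use heat-inactivated serum so that less polyamine is oxidized. To be cautious, skip aminoguanidine, which inhibits the nitric oxide synthase that helps endosomal uptake.

3. **Give the blocker wells 10 µM MGBG for 30 minutes.**

4. Add your probe at 1 µM, incubate for two hours, wash, and read mean fluorescence.

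5. Check viability and stick to short exposures, since ATP13A4 makes cells more vulnerable to MGBG. Competing with a large excess of unlabeled spermidine or spermine is risky because both are toxic to overexpressers.

6. Subtract the no-probe background. Report wild-type vehicle minus mutant vehicle as the transporter's contribution.

7. Calculate the fraction blocked as 1 − (wild type with MGBG − mutant with MGBG)/(wild type with vehicle − mutant with vehicle).

You should see wild-type fluorescence fall with little movement in the other lines. Some excess signal may remain, and you can raise the dose as far as the cells tolerate. Whenever wild type is far brighter than the mutant but a drug does nothing, trust the mutant comparison.

Bear in mind that MGBG isn't selective for ATP13A4 and also inhibits S-adenosylmethionine decarboxylase, a polyamine synthesis enzyme. The overexpression evidence is also narrow, covering one cell background with no purified-protein tests. Try both compounds side by side in your cells before committing to a large run.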